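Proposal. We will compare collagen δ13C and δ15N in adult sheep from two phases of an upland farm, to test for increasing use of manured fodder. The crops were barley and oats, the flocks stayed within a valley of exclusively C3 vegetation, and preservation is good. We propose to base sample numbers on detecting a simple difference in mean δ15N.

Review. I first asked whether anything incidental could raise the manuring indicator in one group, since that group would look more intensively fed. Wild C4 herbs can do this, averaging about 2.3‰ above C3 herbs in semi-arid northern China. Results differ among labs, so where such herbs are eaten, one checks the offset locally and subtracts it in proportion to the change in intake.

That bias needs the flocks to eat different amounts of C4 plants. Here both pasture and crops are C3, so the term is zero whatever the offset. The proposed calculation is sound. Use the expected scatter between animals and the smallest δ15N difference of interest, and compare the phase means directly.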